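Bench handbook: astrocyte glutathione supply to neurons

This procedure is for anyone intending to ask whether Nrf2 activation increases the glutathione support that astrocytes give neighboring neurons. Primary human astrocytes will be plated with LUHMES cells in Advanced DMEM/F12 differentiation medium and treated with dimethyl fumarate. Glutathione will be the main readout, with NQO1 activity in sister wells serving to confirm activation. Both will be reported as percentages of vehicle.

1. Test the medium before collecting glutathione samples. It raises astrocyte NQO1 through Nrf2 without any drug, and dimethyl fumarate yields virtually no NQO1 induction in these co-cultures in it. Setting vehicle to 100% hides the elevated starting point.
2. Pre-incubate astrocytes alone for 24 hours in maintenance medium, differentiation medium or Neurobasal/B-27 (1× B-27, 20 mM KCl, 2.5 mM L-glutamine, 1:100 penicillin/streptomycin). Leaving out neurons isolates the medium.
3. Expose them to 10 nM CDDO-Me or 0.1% DMSO for 30 hours. Compare basal and induced dicoumarol-subtracted NQO1 at 1 and 2 µg protein, to catch overloading.
4. Dilute if only the smaller load reveals induction. If nothing responds, review compound, assay and replication.
5. If differentiation medium loses the response, try Neurobasal/B-27 first. Omitting tetracycline does not prevent the baseline rise, and extra replicates cannot lower it.
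6. Measure unnormalized glutathione across these media too, since it may not follow NQO1.
7. Verify neuronal differentiation and induction in co-culture. Investigate the neurons if induction fails only there; if both checks pass, begin the supply experiment.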